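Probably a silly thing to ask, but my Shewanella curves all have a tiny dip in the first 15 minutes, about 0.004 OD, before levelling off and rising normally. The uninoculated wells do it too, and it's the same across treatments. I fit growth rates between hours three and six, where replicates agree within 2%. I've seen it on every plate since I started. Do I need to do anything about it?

No, you can carry on as you are. The dip appears in the uninoculated wells, so it comes from the plate, medium or reader. Most likely the plate is settling to temperature, with slight condensation clearing from the lid or tiny bubbles disappearing.

It is very small, the same across treatments, and over more than two hours before your fitting window begins. With replicates agreeing within 2%, there is no reason to change the protocol or revisit earlier plates.

When you subtract background, use the uninoculated wells at each matching time point, or their average once they have settled. That keeps the slightly high first reading out of your baseline. Leave the early points in the raw data, and state in your methods that rates were fitted between hours three and six.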